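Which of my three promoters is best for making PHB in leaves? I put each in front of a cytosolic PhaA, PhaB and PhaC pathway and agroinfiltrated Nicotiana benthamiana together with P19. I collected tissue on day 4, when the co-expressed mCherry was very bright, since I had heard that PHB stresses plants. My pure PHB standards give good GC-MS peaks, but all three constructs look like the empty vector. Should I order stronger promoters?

Repeat the experiment, re-infiltrating the same marked patches on day 5 and harvesting on day 13. Use identical mixtures from fresh cultures, and treat the controls likewise. Cytosolic PHB builds up slowly, so working constructs can read as blank while mCherry is at its brightest. Your result therefore says little about the promoters. Record any leaf damage instead of cutting the run short to avoid it, and rank only once your reference construct clears the controls and the quantification limit. Day 13 is not a proven optimum, but shorten the wait only if a pilot finds measurable polymer sooner.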